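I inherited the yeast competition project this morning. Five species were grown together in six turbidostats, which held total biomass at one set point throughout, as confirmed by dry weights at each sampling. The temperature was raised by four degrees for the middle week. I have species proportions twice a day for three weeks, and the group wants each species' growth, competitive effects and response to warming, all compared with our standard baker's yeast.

Is there any reason to withhold growth rates from a log-ratio Lotka-Volterra fit? They can lose all agreement with absolute estimates when totals swing widely, with the variance of total divided by mean approaching or exceeding 1. These vessels stayed at one biomass, so that variance is essentially zero, and treating load as constant is correct.

I'll fit as usual, using ridge to regress log-ratio changes per hour on the preceding proportions and a warming indicator, and tuning on held-out vessels. I'll report growth, interactions and warming effects as differences from baker's yeast.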